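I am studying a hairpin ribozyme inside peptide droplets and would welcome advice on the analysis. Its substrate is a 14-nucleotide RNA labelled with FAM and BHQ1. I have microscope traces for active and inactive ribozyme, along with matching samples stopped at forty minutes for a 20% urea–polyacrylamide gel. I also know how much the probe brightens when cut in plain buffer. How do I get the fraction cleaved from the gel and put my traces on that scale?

Your priority is to measure how bright the two species are in the gel. BHQ1 can lose the bulk of its quenching during denaturing PAGE, allowing intact RNA to reach more than half the brightness of equimolar product. Using your buffer value or a FRET prediction could therefore underestimate cleavage severalfold. Chemical modification is the likely cause, but it is unconfirmed, and the size of the effect may differ with your probe and protocol.

1. Set up a single-turnover time course in buffer, with ribozyme in excess. Stop equal aliquots from time zero through to the plateau.
2. Load these equally, alongside your droplet samples and both no-ribozyme and inactive-ribozyme controls. Assign bands by their migration. A bright control band alone does not mean the probe is faulty.
3. Scan the gel before staining it. Measure the product intensity P and substrate intensity S above local background.
4. If the time course is first order, fit P(t) = Pmax × (1 − exp(−kt)) and S(t) = C + (S0 − C) × exp(−kt) together, using one k. Here, S0 and C are the starting and plateau substrate signals.
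5. Obtain the brightness factor from f = Pmax/(S0 − C). This reduces to Pmax/S0 if everything is cut. If the curves fit poorly, use the intensity ratio of fully cleaved to intact standards loaded in equal moles.
6. Plot P + f × S for the time course, expecting a flat line. If it climbs, f is too low. If it drops, f is too high or you are losing material. Also check that k is comparable to the rate from solution fluorescence in the same buffer.
7. Compute P/(P + f × S) for each droplet sample. Skipping f would bias this fraction upward.
8. Subtract the inactive-ribozyme trace from each active trace. Divide the difference by its value at forty minutes, then multiply by the matching gel fraction. This avoids assuming that the reaction finished. Do not apply f directly to microscope intensities, since it describes only the gel.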